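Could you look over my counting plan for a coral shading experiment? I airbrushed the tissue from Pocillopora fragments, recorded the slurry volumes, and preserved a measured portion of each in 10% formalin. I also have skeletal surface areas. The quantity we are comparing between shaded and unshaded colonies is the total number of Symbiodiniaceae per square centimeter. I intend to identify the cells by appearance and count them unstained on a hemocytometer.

Your plan suits your question. Appearance becomes a poor guide when someone wants to know how many symbionts were alive at fixation, because dead cells can remain intact. That is when trypan blue, which reportedly still distinguishes the two after 10% formalin, is worth testing against fixed controls. Your endpoint is total cell number, so every recognizable symbiont counts and you can go ahead unstained.

Homogenize each portion briefly under a fume hood to disperse clumps, and resuspend it just before loading the chamber. Count round, golden-brown cells roughly 6–12 µm across, checking doubtful ones at higher magnification for a pyrenoid or accumulation body. Average about eight counts per sample, using a consistent rule for cells touching the grid lines.

Multiply the chamber concentration by the fixative dilution, any further dilution, and the original slurry volume. Divide the result by the fragment's surface area. Compare treatments using your independently treated colonies as replicates, since repeated chamber counts only improve the estimate for one sample, and report the outcome as total symbiont density.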